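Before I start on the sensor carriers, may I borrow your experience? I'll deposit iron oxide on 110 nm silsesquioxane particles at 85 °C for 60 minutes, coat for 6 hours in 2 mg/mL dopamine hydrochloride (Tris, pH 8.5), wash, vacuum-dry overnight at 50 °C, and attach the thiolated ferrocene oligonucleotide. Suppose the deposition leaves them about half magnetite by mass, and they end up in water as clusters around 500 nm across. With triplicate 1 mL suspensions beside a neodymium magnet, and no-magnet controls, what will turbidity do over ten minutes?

Let's set magnetic pull against drag, using rough numbers. At half magnetite by mass, we have a density near 2 g/cm³ and a magnetisation around 30 A·m²/kg. A 500 nm cluster weighs about 10⁻¹⁶ kg, so a gradient of 20–50 T/m pulls with roughly 0.1 pN. Stokes drag then gives us 10–30 µm/s, enough to cross a centimetre in about 6–17 minutes. Chaining between magnetised clusters will speed that up, while the far side of the tube will lag.

Could coating and drying weaken the pull too much? Polydopamine adds nonmagnetic mass, and some magnetite may oxidise, but the product, maghemite, is still strongly magnetic. We would need a severalfold loss to spoil collection, and these mild conditions should cost much less.

Could settling mimic capture? Gravity gives us only about 0.1 µm/s, or less than 0.1 mm in ten minutes, and diffusion moves the clusters less still.

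So with the magnet against a narrow tube, we expect turbidity to fall markedly within the first few minutes and then tail off, leaving a mostly clear suspension and a dark deposit on the wall by ten minutes. Fine particles may leave a faint haze. The no-magnet controls should stay essentially unchanged.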